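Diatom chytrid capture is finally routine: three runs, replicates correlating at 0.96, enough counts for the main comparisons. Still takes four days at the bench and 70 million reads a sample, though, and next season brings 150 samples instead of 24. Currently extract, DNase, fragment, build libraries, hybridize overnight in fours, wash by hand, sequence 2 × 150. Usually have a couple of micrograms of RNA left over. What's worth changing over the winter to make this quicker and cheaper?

I'd add poly(A) selection before fragmentation. Your workflow has no rRNA removal step, and capturing a eukaryote from total RNA can leave most target reads uncountable, largely as multimapping rRNA, especially in light infections. That or duplicates could explain needing 70 million reads. Chytrid mRNA is polyadenylated, and you have RNA to spare.

Carryover varies between labs, so first check an existing run for the proportions of rRNA, diatom reads, duplicates and counted chytrid reads. Keep multimappers in, or you'll miss the repeated rDNA. If rRNA dominates, put 0.5 to 1 µg into a stranded mRNA kit. Raising the countable share of chytrid reads from a quarter to a half, for example, would give the same counts from about 35 million reads, or fewer if the chytrid share rises too. For degraded RNA, use depletion probes covering both organisms instead. If duplicates dominate, increase input and cut PCR cycles. If most reads are already useful, subsample to 10, 20 and 40 million and see where your comparisons start to suffer.

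Next, try 8 to 12 libraries per hybridization, within your bait supplier's input limits. Twelves would take you from 38 captures to 13. Use unique dual indexes and pool by similar chytrid load, so heavy infections don't swamp light ones, while spreading treatments across pools. Move preps and washes into plates or strips with a multichannel and magnet, keeping the hot washes at temperature. On-column DNase saves another cleanup. I'd keep the overnight hybridization, since it costs no hands-on time.

Get quotes for 2 × 75 or similar, which is ample for counting, although 2 × 150 on a large shared lane is often cheaper.

Test all this on six to eight leftover RNAs spanning your infection range, comparing genes detected, duplication and fold changes with the existing results. Sequence a little of each poly(A) library uncaptured too, because heavily infected samples may not need capture at all. Then fix one protocol for each comparison before the season starts, as selection and capture both shift relative counts and the old and new data won't merge directly.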